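A pharmacologist would naturally assume that an "uncoupled" receptor gives a flat dose-response curve. Overexpressed β2 adrenergic receptors bearing such a mutation can nevertheless give over half the normal calcium response, probably because cells amplify the output of the few that reach the surface.

Immunologists face a similar surprise. A TAPBPR chaperone mutant that cannot bind mature MHC-I, the protein that displays peptides, still supports its surface delivery when overproduced, probably by assisting immature molecules. Neither mutation amounts to removing the protein.

Consider a worked case.

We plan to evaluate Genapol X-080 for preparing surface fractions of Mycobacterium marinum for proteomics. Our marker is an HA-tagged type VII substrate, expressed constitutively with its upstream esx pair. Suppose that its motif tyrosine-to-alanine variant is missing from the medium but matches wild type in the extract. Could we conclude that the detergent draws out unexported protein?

That inference equates a damaged component with an absent function. If function survives, the output falsely seems independent of it. The variant stands where the receptor and chaperone mutants did, and its band could reflect continued export. A sound extraction method might be abandoned.

The conclusion does not follow. A motif mutation can prevent release without reducing Genapol extractability, although the evidence is narrow and the mechanism unknown.

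Test the detergent with a plasmid lacking both esx genes but retaining the promoter, ribosome-binding site and complete tagged substrate. Probe a lysis marker too. If extraction reflects pair-dependent export, substrate should remain in the cells and disappear from both extract and medium.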